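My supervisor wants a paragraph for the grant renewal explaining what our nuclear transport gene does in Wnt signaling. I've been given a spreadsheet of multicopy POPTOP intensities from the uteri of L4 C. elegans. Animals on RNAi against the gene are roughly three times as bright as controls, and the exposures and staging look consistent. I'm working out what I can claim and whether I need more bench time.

So far I can claim only that knockdown raises the reporter. Uterine POPTOP at L4 can increase along with nuclear POP-1, so stronger signaling and failed POP-1 export could look identical. Even removing the activator LIT-1 gives a two- to threefold rise.

My priority is therefore to see where POP-1 sits. I'll image GFP::POP-1 in those same cells, plus LIT-1::GFP, since a whole-worm Western could hide a local change. Then I need a fate readout. I'll put mothers on RNAi and count progeny seam cells, normally 16 per side. I'll also divide posterior by anterior nuclear GFP::POP-1 in seam sisters, where about 0.75 is typical and 1 means asymmetry is gone.

This reporter behavior hasn't held in everyone's hands, so I'll run temperature-sensitive lit-1 worms, shifted a day before imaging, beside equally warmed controls and see which way they move.

If nuclei hold extra POP-1 and seam cells are lost, I'll write that our gene probably restrains POP-1 and may promote signaling, noting that the fate evidence is indirect. Without corroboration, I'll call its role unresolved.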